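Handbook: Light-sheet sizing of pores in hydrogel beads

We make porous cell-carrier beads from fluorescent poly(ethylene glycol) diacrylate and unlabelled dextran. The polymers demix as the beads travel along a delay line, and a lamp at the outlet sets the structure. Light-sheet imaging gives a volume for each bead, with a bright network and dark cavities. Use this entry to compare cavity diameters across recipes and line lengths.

Coarsening can leave globules of labelled polymer inside cavities. Distance maps stop at the nearest bright voxel, so a central globule of diameter d shrinks the inscribed diameter of a spherical cavity from D to (D − d)/2. Local thickness also reads low. Retuning the threshold cannot help, because the globules really are polymer. Steps 3 and 4 matter most.

1. Browse whole volumes from every recipe, particularly the longest line. Globules may affect just one recipe and imitate a real difference. If there are none, skip the correction.
2. Compensate for signal loss with depth, segment, and archive the mask, because phase fractions must include all the polymer.
3. Find connected polymer components in 3D and select those entirely enclosed by cavity. Never fill individual planes, where sectioned struts look detached. Examine components at the volume's edge yourself, as they may connect outside it.
4. Convert confirmed islands to cavity in a duplicate mask, so that distances reach the true walls. Log the volume fraction converted.
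5. Size both masks in micrometres with identical settings for all beads. Name your statistic, since mean local thickness is a volume-weighted diameter, while twice the maximum distance is the largest inscribed diameter.
6. Measure across cavities by hand, disregarding globules. The conversion is geometrically reasoned but largely unvalidated, so this is your check. Include globule-free beads to expose any offset between methods. Where globules merge with walls, report hand values and label them.
7. Check that cavities fit within the imaged depth, because truncation distorts their size. Otherwise, acquire deeper volumes or use in-plane widths for every bead.
8. Graph both sets of diameters against time in the line. A lag that disappears on conversion reflects globules and should not be reported as closer walls.

Use the unedited mask if you need the clearance around fixed obstacles.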